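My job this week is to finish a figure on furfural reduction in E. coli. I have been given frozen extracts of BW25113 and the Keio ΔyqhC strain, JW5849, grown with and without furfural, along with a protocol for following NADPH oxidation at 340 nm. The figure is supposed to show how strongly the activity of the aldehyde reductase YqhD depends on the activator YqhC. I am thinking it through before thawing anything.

A strain's name only tells me what its makers meant to remove. JW5849 also lacks the beginning of neighboring yqhD, so it would lose YqhD activity whether or not YqhC mattered. These extracts cannot answer the question, and excising the cassette won't help. I'll place the construction primers' homology arms on the BW25113 genome and mark the DNA between them against the current annotation. Then I'll delete only an internal part of yqhC, preserving yqhD and its control region, sequence the junctions, and assay that strain beside the parent and a yqhD knockout.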